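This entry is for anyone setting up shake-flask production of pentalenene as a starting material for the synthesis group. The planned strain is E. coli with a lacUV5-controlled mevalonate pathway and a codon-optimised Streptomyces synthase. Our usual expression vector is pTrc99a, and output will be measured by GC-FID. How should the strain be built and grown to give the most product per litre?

1. Clone the synthase under T7 in pBbE7a (high-copy ColE1). This package gives about three times the pentalenene of our usual vector, which probably makes too little synthase, although improved precursor supply could also explain the difference.
2. Transform DH1(DE3), because the promoter needs T7 RNA polymerase.
3. Supply the lacUV5 pathway on a medium-copy p15A plasmid. The gain belongs to the whole arrangement, so copy it before changing any part.
4. Make a pTrc99a control with the identical host and pathway plasmid, so that neither can account for a difference. Do this for every new synthase, since some, such as chamomile α-isocomene synthase, gain little.
5. Grow at 37°C in EZ rich medium plus 10 g/L glucose to an OD600 of about 0.6, then add 0.5 mM IPTG. Other media need their own comparison.
6. Incubate for 72 hours at 30°C under 20% decane, which traps the volatile product.
7. Assay both overlays, and bank the T7 strain for production if its titre is higher.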